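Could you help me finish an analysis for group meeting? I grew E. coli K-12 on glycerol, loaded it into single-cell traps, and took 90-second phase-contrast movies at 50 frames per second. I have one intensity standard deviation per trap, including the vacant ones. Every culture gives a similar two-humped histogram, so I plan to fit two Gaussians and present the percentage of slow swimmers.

That percentage could be too high. A tightly trapped swimmer can pass through long sluggish spells, which drag down its movie-wide score in every replicate. Here is my plan.

1. Return to the traces and calculate M = SD(sliding 5-second window)/SD(vacant trap).
2. If pooled M is bimodal, fit your Gaussians there and take their weighted crossing as the threshold.
3. Find each cell's share of windows below it, q.
4. Present cells with q near one as slow throughout 90 seconds, and mean q as time spent slow. Longer movies may lower the first number.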